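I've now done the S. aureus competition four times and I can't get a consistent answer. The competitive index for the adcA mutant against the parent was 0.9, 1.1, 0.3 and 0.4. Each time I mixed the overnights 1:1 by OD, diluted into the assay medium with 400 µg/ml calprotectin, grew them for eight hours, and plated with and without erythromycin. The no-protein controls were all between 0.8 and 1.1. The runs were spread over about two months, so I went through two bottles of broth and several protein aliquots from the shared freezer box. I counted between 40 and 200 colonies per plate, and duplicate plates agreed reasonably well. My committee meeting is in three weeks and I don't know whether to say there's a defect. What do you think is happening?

My best bet is that a reagent changed. With wild-type calprotectin I'd expect an index near 1, because staphylopine still supplies zinc.

- The broth bottles may differ in zinc or other metals, especially if the switch fell between runs two and three. Check your dates, then stick to one bottle.
- The aliquots may differ in activity through prep or repeated thawing. Reserve single-use aliquots from one prep.
- Check whether the shared box also holds zinc-only calprotectin (the His6-site knockout). It can give adcA mutants a defect, probably because the metals it leaves free hinder zinc uptake through staphylopine.

This week, test both broths, if available, with one confirmed wild-type protein pool at 0, 200, 400 and 800 µg/ml. A shifted response implicates the broth, while agreement points to the aliquots. Then run three independent repeats at the best dose, including zinc add-back and normalizing to plated inputs.

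If it remains unresolved, show the committee all four values as a possible condition-dependent defect.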